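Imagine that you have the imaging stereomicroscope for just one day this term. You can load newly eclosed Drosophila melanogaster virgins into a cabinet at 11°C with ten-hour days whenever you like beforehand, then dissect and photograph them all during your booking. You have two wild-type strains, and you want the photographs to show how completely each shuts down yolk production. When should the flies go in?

Stagger the loading, so that each strain arrives with 0, 1, 2, 3, 4, 6 and 9 weeks of cold, four vials of ten apiece. Count females with any chamber at stage 8 or above. Why not simply chill everyone for as long as possible? Because the arrest wears off, even in the cold. About half show yolk within two weeks, yolk is rarest around three, and about half show it again by six to nine. That timing comes from one lab, so find each strain's own dip before comparing them.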